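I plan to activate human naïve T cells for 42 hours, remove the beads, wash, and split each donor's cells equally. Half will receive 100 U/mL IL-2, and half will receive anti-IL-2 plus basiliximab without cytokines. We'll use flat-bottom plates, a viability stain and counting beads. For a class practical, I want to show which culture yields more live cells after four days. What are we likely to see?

Donor variation is a natural concern, but splitting each sample makes every donor their own control. One arm does go for days without a factor that sustains it, and such cultures can dwindle until the survivors say little about the original population. That spoils late estimates of division number, for which people add about 30 U/mL IL-2 with the blockers to preserve cells without extending division.

Your question, however, is about live yield. Death will occur, but it is part of the outcome you are counting, and even a nearly empty well gives a valid answer. Expect substantially more cells in the IL-2 culture. Run the blocked arm as planned, with antibodies alone, and have the students report paired absolute live counts for each donor.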